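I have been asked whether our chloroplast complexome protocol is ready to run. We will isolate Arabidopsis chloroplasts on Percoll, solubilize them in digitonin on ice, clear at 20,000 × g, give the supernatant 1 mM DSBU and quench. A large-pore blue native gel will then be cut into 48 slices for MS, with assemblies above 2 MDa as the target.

A covalent stabiliser and a gentle extraction in one protocol make me pause. Proteins joined while still tightly packed can become hard to dissolve, probably because the bonds extend through the whole mass. When intact chloroplasts receive DSBU, digitonin releases little, and I would need 1% SDS, followed by a run with 0.1% SDS at the cathode and no Coomassie.

But that requires the links to exist when the detergent arrives. Here DSBU goes into the supernatant. Digitonin meets untreated membranes, and extraction is over before the first link forms. Until then, the complexes depend on a mild detergent to stay together. I will approve the protocol as written, with digitonin and the ordinary blue native buffers.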